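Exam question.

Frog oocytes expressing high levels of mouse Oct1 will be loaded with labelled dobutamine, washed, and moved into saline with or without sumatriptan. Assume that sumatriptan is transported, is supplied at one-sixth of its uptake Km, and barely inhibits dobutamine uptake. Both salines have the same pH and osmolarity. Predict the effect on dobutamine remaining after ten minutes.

Model answer. Osmotic leakage should not separate the groups, because the salines are matched.

However, two molecules need the same machinery, and serving one can mean neglecting the other. When an enzyme tags DNA breaks, for example, natural nucleotides probably outrun the fluorescent ones and leave some breaks dark. Here sumatriptan could enter and compete with dobutamine for export, so predicting unchanged or slightly faster efflux may be wrong.

In cells overexpressing human OCT1, sumatriptan roughly doubles dobutamine retention within two minutes, possibly acting from inside. Low external occupancy and weak uptake inhibition do not exclude this. Greater retention is therefore plausible, but uncertain for a mouse carrier in a much larger cell, which fills more slowly. Compare treated and saline groups at 0, 2, 5 and 10 minutes, include water-injected oocytes, and measure internal sumatriptan.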